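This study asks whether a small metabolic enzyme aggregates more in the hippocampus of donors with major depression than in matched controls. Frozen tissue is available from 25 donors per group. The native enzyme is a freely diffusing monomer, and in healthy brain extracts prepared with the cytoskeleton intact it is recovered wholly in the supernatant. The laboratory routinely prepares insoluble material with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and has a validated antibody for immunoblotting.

The routine pellet will serve as the measure of aggregation. A more stringent preparation would be needed for a target whose working form binds F-actin or a similar sedimenting structure, because loss of that bound form can outweigh a gain in aggregates. This enzyme remains in solution even when the cytoskeleton is preserved, so that source of error is absent. Mild washing also spares aggregates that stronger treatment might remove.

1. Samples will be coded and assigned to extraction batches containing equal numbers of cases and controls. Staff will remain unaware of diagnosis until quantification is complete.
2. Tissue will be homogenized cold with protease inhibitors and adjusted to a common protein concentration. An aliquot will be reserved to measure total enzyme.
3. Equal inputs will pass through the NP-40, salt and sarkosyl washes under fixed centrifugation conditions. Each batch will include tissue containing a known aggregate to confirm recovery, and healthy reference tissue to monitor soluble carryover.
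4. Final pellets will be taken up in 8 M urea with 1% SDS. Pellets and homogenates will be blotted with a shared calibration series, using unsaturated exposures.
5. The primary outcome will be the share of each donor's enzyme found in the pellet, after correction for loading. Groups will be compared by regression, adjusting for age, postmortem interval and batch. Total enzyme will be reported separately.
6. If pellet bands are too weak for densitometry, they will be recorded as detected or undetected, and the proportions will be compared between groups.

Estimates will be presented with confidence intervals. A higher insoluble share in depression will be interpreted as evidence of increased aggregation, and a lower share as evidence of decreased aggregation. Conclusions will apply to material that withstands these washes, and any association with diagnosis will not be taken to show that aggregation causes the illness.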